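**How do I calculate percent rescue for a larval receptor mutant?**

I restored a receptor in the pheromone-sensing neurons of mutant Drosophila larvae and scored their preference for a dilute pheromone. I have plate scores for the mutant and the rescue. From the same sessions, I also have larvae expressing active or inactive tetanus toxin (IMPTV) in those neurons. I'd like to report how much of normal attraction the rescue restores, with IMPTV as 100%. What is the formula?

**Best answer:** Setting IMPTV to 100% is tempting, but it can inflate your rescue. Inactive toxin can itself weaken attraction, leaving larvae somewhere between normal and silenced.

Rerun the mutant and rescue alongside background-matched larvae expressing neither toxin, such as UAS-TNT crossed to the driver's empty landing site. Call their mean across plates B, and calculate 100 × (rescue − mutant)/(B − mutant). Include IMPTV larvae to estimate their shortfall with a confidence interval, since it isn't always present and has no standard correction. Until then, normal attraction is unmeasured and may be higher.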